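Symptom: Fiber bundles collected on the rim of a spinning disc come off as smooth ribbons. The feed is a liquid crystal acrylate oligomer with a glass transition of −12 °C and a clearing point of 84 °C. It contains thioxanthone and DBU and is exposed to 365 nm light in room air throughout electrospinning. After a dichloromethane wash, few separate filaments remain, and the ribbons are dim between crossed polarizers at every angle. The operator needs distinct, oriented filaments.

Remedy: Suspect slow curing, and bring the rim to about 50 °C with an infrared lamp, staying below the uncured oligomer's clearing point. Cooling seems the natural way to stop flow, but only crosslinking fixes filaments this soft. Warmth apparently speeds gelation more than it speeds merging and relaxation, so shape and orientation can improve together. Evidence is limited, and 50 °C is only a starting value. Collect one bundle with heat and one without, wash both, and compare shape by electron microscopy and alignment by polarized microscopy.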